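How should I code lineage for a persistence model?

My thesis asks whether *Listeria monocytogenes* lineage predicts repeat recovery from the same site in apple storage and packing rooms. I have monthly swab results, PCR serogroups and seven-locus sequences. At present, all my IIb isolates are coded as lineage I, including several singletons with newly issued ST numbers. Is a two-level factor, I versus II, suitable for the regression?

The IIb marker, ORF2819, also occurs in some lineage III strains, and that lineage can be common in apple facilities. Your "I" category could therefore mix two lineages and distort the persistence estimate.

Before fitting, align each singleton's concatenated loci with representatives of all four lineages and construct a neighbor-joining tree. Recode according to clear clustering, adding factor levels as needed. If placement is weak or the loci disagree, leave lineage unconfirmed until you have a genome. Don't automatically recode new STs as III, because most IIb isolates really are lineage I.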